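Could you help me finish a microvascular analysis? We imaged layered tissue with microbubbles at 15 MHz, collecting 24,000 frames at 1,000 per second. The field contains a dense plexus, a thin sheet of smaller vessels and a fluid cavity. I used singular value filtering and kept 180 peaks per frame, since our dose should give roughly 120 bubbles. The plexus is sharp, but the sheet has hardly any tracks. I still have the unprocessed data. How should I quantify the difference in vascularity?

First find out whether your peak limit created the difference. The 180 brightest candidates include residual clutter and noise, which probably push out the sheet's dim bubbles. Neither a sharp plexus nor a margin over the expected count rules this out.

See whether frames reach 180. If they do, rerun without the limit, leaving all other settings alone. Coherent vessels in the sheet, above the background in the cavity, mean that processing removed them. Do not quantify this version, since it will admit false localizations as well.

Build the map for measurement by cleaning the frames before detection:

1. Correct motion with phase correlation.
2. Run singular value decomposition on batches of about 800 frames, rejecting tissue components up to the first inflection of the singular value curve.
3. If tissue is still visible, add a temporal high-pass filter near 50 Hz. It suppresses axial speeds below v = c × cutoff / (2 × transmit frequency), where c is sound speed. For you that is about 2.5 mm/s, so reduce the cutoff for slower flow.
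4. Calculate the standard deviation of intensity in the cavity and subtract it from the whole dataset. The cavity must be representative of the background noise.
5. Divide the signal into flow toward and away from the probe by the sign of temporal frequency, and handle each separately.
6. Localize with a Gaussian point spread function, without a limit that frames regularly hit. Start at 3 × 3 pixels and compare other sizes.
7. Pair detections by optimal assignment, keeping tracks that last 10 or more consecutive frames.

These are starting values, and each step's individual benefit is unproven. Look for an almost empty cavity, two distinct layers and believable counts. If the sheet is still missing, investigate filter losses, plane, sensitivity and true perfusion, and meanwhile describe it as not reconstructed with these settings.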